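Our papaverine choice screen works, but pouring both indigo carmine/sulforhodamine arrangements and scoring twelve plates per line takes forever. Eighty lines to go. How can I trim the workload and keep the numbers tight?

Pour just one arrangement, with papaverine in sulforhodamine and plain sucrose in indigo carmine. Papaverine makes indigo carmine less visible over time, so the reverse plates can hide papaverine feeding, exaggerating avoidance and understating the fraction fed. Recalculate finished lines using only plates with papaverine in red. In place of the swap, alternate positions and check dye preference on a few plates of red against blue sucrose.

I'd screen with four plates per line, then give only the hits the full twelve, in the same arrangement. Split the four plates over two days, with about 50 flies each, and compare lines with a shared control run daily. Standard errors will be about 1.7 times larger than with twelve, so subsample your old plates with papaverine in red to see whether four catch the effects you care about, and use six if not. Retest the most extreme 15 to 20%.

Freeze the flies after feeding so you can score them blind in batches, and record the fraction fed, repeating any line where it drops.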